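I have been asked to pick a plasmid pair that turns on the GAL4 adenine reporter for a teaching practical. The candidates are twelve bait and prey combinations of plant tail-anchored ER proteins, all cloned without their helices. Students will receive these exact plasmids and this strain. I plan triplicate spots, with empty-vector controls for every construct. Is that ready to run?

A self-activating bait could fool me, but the empty-vector spots cover that.

These are incomplete proteins, though, and binding can fade when supporting parts are missing. The synaptic scaffold gephyrin, in its small purified form, needs lipids to hold a partner stably, probably because they help it contact itself. Here, missing anchors could similarly silence pairs that would grow if intact.

That would mislead me only if I drew conclusions about the natural proteins. I am choosing plasmids that will be used exactly as tested, so a pair that fails for want of an anchor would fail in class too.

The plan is ready. I will spot all twelve in triplicate on adenine-free plates and choose the pair that grows most consistently while its controls stay blank.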